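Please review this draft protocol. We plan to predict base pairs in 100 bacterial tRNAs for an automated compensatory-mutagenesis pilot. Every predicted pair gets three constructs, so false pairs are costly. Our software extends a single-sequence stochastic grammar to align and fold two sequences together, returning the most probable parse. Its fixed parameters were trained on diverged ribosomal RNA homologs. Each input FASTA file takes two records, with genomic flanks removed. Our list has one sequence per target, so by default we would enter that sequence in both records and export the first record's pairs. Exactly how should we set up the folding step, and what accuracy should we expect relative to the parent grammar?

Removing the flanks gives the grammar the right boundaries, and tRNAs are short enough that joint alignment and folding is affordable. The concern is what happens when the same sequence enters both records. The copies will almost certainly align without gaps, and every column will be scored as perfectly conserved. No candidate pair can show a compensatory substitution, so the main advantage of a second sequence is lost.

Nor does the calculation reduce to the parent grammar. Your parameters describe diverged homologs, so each pair or unpaired base is also weighted by its probability of remaining unchanged. Those probabilities differ between stems and loops in rRNA, where many unpaired bases are highly conserved and helices often change while preserving pairing. Duplication therefore supplies artificial evidence of conservation, which can change the winning parse. Exporting only the first record keeps those errors, and each false pair costs three constructs.

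A real homolog supplies the kind of evidence the model expects. Training on rRNA is then a smaller concern, because tRNA helices follow the same pairing rules. A homolog could impose the wrong structure if its variable arm differs, but matching the tRNA type and arm length largely prevents that, and bacterial genomes offer plenty of candidates.

Put the target in record one and a homolog with the same amino acid identity, anticodon and similar length in record two, treating the flanks and 3′ CCA consistently. Aim for roughly 65–80% identity, which is my estimate of a useful range, and export the target's pairs in its own ungapped coordinates. Since the most probable parse includes weakly supported pairs too, order constructs only for those that also appear in the target's tRNAscan-SE cloverleaf.

With real homologs, I would expect better average accuracy than the parent grammar, though the gain cannot be quantified from this description. With duplicated sequences, there is no reason to expect a gain and a real risk of doing worse than the parent, so I would remove that default.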